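An embryologist would naturally assume that wherever retinoic acid acts, its classic target gene, RARβ, will stain. In the late chick tailbud, however, RARβ is faint while a second target, Crabp2, reveals active signalling. The two genes may need different receptor combinations.

A response with its own prerequisites maps only part of an activity's range.

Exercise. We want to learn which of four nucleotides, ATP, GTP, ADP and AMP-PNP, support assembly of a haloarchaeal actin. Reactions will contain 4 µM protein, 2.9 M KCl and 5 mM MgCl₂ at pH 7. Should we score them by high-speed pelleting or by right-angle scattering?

Solution. Each nucleotide is like a tissue being mapped, and scattering is like RARβ, since its prerequisite is polymer large enough to stand out from background. The list of effective nucleotides could come out too short, or empty. In fact, even with ATP at least one haloarchaeal actin can pellet while producing no measurable rise in scattering.

Choose pelleting. Incubate for three hours at 37 °C, then spin at about 436,000 × g for 30 minutes. If you later want critical concentrations optically, add about 17.6% PEG 8000, which probably gathers filaments into stronger scatterers, and read three-hour endpoints with ADP and protein-free controls. Expect values near those from PEG-free pelleting for ATP and AMP-PNP, and check GTP by both methods.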